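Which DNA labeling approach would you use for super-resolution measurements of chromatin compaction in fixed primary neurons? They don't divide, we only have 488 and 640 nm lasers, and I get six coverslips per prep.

I'd use Hoechst-JF646 for PAINT-style localization microscopy at 640 nm. It binds DNA reversibly, so it needs no replication (unlike EdU), no 405 nm reactivation and no switching buffer. It also leaves 488 nm free for a neuronal marker.

1. Fix in 4% formaldehyde with 4% sucrose in PBS for 15 minutes, then permeabilize in 0.2% Triton X-100 for 10 minutes.

2. Stain NeuN or MAP2 with Alexa Fluor 488 to exclude glia, and add fiducial beads for drift correction. Leave out DAPI and ordinary Hoechst, which compete for the binding sites.

3. Image with about 0.5 nM probe in PBS, adjusting between roughly 0.1 and 2 nM until events are well separated in the chromocenters. Overlap there makes compact chromatin look falsely sparse.

4. Start with inclined illumination, 30 to 50 ms exposures and 30,000 to 50,000 frames at the nuclear midplane. Keep salt, probe concentration and laser power constant.

5. Compare Voronoi densities or pair correlations at matched localization densities. Hoechst favors AT-rich DNA, so treat the results as relative compaction and analyze chromocenters separately.

To save neurons, work out the settings on any spare cell line. Then use one coverslip to confirm them, four for two conditions in duplicate, and one as a reserve. Aim for 10 to 15 nuclei per coverslip and at least three preps, since the prep is your biological replicate. Because you can dilute or top up the probe on the microscope, a wrong starting concentration won't cost you a sample.

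If you can't get the probe, I'd try YOYO-1 at 488 nm in a thiol and oxygen-scavenging buffer. It has less sequence bias, but needs RNase treatment and more tuning. If nucleosome clustering is your real interest, dSTORM with anti-H2B and Alexa Fluor 647 is the better choice, although antibodies underlabel the densest chromatin.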